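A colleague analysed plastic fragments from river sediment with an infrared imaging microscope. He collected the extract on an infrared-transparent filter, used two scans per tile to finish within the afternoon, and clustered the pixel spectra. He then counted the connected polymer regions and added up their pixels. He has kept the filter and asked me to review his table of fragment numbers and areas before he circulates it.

Take the counts and outlines from a validated optical photograph, and use the spectrometer to identify each object. Infrared spectra weaken at particle edges much as Raman spectra do. With so few scans, clustering can discard rims, overlook whole fragments and break others into pieces. The table probably reads low, especially in area. I recommend the following procedure.

1. Secure the filter flat and take a darkfield image in which the smallest target occupies over 50 pixels. If neighbours touch, deposit less extract.
2. Smooth the image slightly and compare each pixel with its Gaussian-weighted local mean minus a constant. Run separate passes for large and small particles, beginning with 49 and 9 pixel windows. One global cutoff can overlook many particles.
3. Adjust the windows, constants and size boundary against several manually outlined images, minimising mean relative error across count, total area and summed Feret diameters. Inspect false detections and omissions separately, since good totals can hide both.
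4. Take one longer spectrum at each centre, shifting well into the material for bent or hollow pieces, and match it to a library. About 20 s suits Raman, but here he should add scans until matches are reliable. Probe some pieces at several positions to confirm agreement. Mixed or low-contrast pieces may still require careful imaging.
5. Count the confirmed plastics and total their optical areas. If only a random n of N objects can be measured, multiply both totals by N/n.

Fast Raman maps can read about twofold low in number and threefold in area, but results are inconsistent across laboratories, and his instrument may differ. He should lay his map over the photograph, reunite split regions, remeasure unassigned objects for longer, and divide mapped area by confirmed optical area. Until then, he should label the table a probable underestimate and apply no correction factor.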